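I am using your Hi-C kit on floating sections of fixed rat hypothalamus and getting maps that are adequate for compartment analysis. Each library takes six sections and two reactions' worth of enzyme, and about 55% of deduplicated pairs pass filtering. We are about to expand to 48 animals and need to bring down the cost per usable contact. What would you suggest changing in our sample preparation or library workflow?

Your best saving is probably enzyme per library. A 55% pass rate is workable, and even raising it to 70% would cut sequencing cost per contact by only about a fifth.

Using matched sections from two or three animals, compare your current method with six sections in one reaction and three sections in one reaction. Trim away tissue outside the hypothalamus first, keep reagent concentrations unchanged, and mix gently so the sections stay submerged and separate. If you cut thicker than about 10 µm, include 8 to 10 µm sections, which tolerate floating if adequately fixed. MboI can digest thicker ones poorly, probably through limited penetration. Your tissue and enzyme may have a different limit, so check digestion on a gel. Compare total cost per unique cis contact beyond 20 kb at equal depth. Include duplicates in that calculation, since your 55% hides them and lower input can increase them.

Then look at why pairs fail. Many dangling ends suggest inefficient ligation, so check ligase buffer freshness. Many religated neighboring fragments suggest incomplete digestion or fill-in, which thinner sections or better permeabilization may help. Mapping losses call for checking insert size and using a Hi-C-aware pipeline. If you do not need the anatomy after ligation, also try nuclei isolated from trimmed sections, which improves enzyme access but loses some material.

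For compartments at 100 kb, about 20 to 30 million valid pairs per animal is usually sufficient. Sequence all 48 shallowly with unique dual indexes, rebalance, then finish on one large run. Settle the protocol beforehand and balance experimental groups across preparation batches.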